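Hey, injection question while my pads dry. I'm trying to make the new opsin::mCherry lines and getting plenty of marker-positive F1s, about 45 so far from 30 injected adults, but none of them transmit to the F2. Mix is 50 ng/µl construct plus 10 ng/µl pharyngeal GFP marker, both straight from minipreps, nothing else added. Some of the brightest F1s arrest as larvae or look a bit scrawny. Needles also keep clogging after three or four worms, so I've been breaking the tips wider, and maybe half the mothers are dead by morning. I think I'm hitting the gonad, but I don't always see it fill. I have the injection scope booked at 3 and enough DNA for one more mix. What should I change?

Change the mix first, with less construct, less marker and some carrier DNA. Roughly one in ten F1s usually transmits, so none from 45, with the brightest ones sick, suggests toxic arrays. Your 60 ng/µl total is also low for building heritable ones. That many positive F1s means you are hitting the gonad at least some of the time.

1. Use 10 ng/µl opsin construct, 2 ng/µl marker and about 90 ng/µl pBluescript, another empty vector or DNA ladder. Either plasmid could be the culprit, as myo-2 markers can be toxic at 10 ng/µl. Diluting also reduces miniprep contaminants and should leave you some spare DNA.
2. Spin the mix at top speed for 10 to 15 minutes, transfer the top portion to a clean tube and load from that. Debris is the likeliest cause of the clogs. Column-clean the plasmids first if you have time and enough to spare.
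3. Pull several needles and replace clogged ones, because wide tips are probably killing the mothers. Drying out does too, so mount one worm at a time and get it into recovery buffer within a couple of minutes.
4. Use well-fed young adults with a single row of eggs. Focus on the grainy core of the distal gonad, between the rows of nuclei, and look for a wave spreading along it. If liquid pools in the body cavity, reposition.
5. Single every healthy positive F1, including dim ones, and aim for 50 or more. Screen the F2 at high magnification, since the marker will be fainter, and keep the plates free of retinal for now.

If you can, also inject five to ten worms with marker and carrier alone. Lines from that control but none from the full mix point to the opsin, so drop it to 1 to 2 ng/µl or move to a single-copy insertion. If neither gives lines from plenty of F1s, make fresh, cleaner preps.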